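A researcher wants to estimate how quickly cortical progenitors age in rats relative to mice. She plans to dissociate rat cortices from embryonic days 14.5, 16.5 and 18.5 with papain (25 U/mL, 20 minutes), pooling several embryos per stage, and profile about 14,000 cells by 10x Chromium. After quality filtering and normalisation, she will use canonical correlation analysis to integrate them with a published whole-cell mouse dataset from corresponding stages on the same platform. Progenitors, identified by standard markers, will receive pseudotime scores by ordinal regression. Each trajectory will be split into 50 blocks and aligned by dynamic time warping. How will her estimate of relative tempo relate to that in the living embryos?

Her estimate should be a reasonable approximation of the relative tempo in living embryos, once the aligned blocks are expressed in each species' embryonic days. If rat progenitors take longer than mouse progenitors to pass between the same transcriptional states, she should recover that slowing.

The cells do all their ageing in the embryo and are captured soon after dissection, so there is no culture period in which their pace could drift. Papain digestion can induce stress and immediate early genes, but for that to distort tempo, it would have to shift the apparent age of progenitors by different amounts at different stages. Twenty minutes is very short beside the two days between samples, every rat stage receives the same treatment, and the age signal is spread across many genes. The mouse cells were also dissociated and profiled whole on the same platform, so the two datasets are broadly comparable.

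Integration reduces overall species and batch differences while retaining the shared progression from early to late progenitors. Ordinal regression orders the cells along that progression using their known collection stages, and time warping identifies which rat states match which mouse states. The rat days elapsed divided by the mouse days elapsed between matched states then gives the relative duration. With three sampled ages, this is best read as an average over E14.5 to E18.5, with the 50 blocks interpolating between them.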